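A microbiologist would expect that cutting off a sugar's supply removes it from the bacterial surface. Yet E. coli lacking a supply enzyme still leak potassium almost normally when given colicin N, an antibacterial protein that needs that sugar. Possibly a little remains. Deleting the enzyme that attaches it stops the leak.

Similarly, an enzyme missing one of three cysteines that anchor its iron-sulfur cluster can keep substantial activity, probably because chemical rebuilding fills the weakened site. In both cases, something merely handicapped is counted as gone.

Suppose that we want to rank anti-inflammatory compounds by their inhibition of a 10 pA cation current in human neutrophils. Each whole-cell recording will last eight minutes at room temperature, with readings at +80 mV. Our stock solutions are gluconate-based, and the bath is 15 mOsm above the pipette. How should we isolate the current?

These solutions discourage anion current but leave its channel in place. Whatever survives a partial shutdown can dominate a sensitive measurement.

| Case | Handicap | What persists |
|---|---|---|
| Bacterium | Sugar supply cut | Potassium leak |
| Enzyme | One anchor lost | Catalysis |
| Neutrophil | Hypertonic gluconate bath | Outward anion current |

The extra current could make a complete inhibitor look partial.

In neutrophils, dialysis by the pipette opens the "swelling-activated" anion channel without swelling, and gluconate has about a sixth of chloride's permeability. Keep the gluconate, hold pipette ionic strength near 150 mM, and include 100 µM NPPB in the bath throughout. First test whether NPPB affects your cation current, ideally in perforated patch. Then exchange bath gluconate for chloride in pilot cells, keeping free divalents constant and correcting junction potentials. More outward current means incomplete block. If nothing needs delivering through the pipette, you can instead rank the compounds in amphotericin perforated patch, where the anion current stays essentially absent.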